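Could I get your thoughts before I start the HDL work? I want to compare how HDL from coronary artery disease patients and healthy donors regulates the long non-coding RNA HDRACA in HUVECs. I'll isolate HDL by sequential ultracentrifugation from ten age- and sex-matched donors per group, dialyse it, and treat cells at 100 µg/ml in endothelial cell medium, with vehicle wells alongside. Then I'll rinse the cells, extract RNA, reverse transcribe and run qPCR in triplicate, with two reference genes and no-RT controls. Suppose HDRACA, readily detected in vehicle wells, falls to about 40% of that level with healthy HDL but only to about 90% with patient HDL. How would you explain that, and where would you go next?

My first reading is that healthy HDL lowers HDRACA in endothelial cells and that patient HDL has lost most of that activity. A 60% fall against a 10% fall is about 1.2 cycles between the groups, which your qPCR should resolve with ten donors each, if they are reasonably consistent.

Could the preparation itself produce that? Ultracentrifugation exposes HDL to high salt and strips off some loosely bound components, and leftover bromide could affect the cells. But you are dialysing, and both groups go through the same procedure. Handling would have to inactivate patient preparations selectively, and there is no reason to expect that with samples processed alike, especially when the healthy preparations remain active. On the measurement side, the transcript is readily detected, and two reference genes and no-RT controls cover the usual ways of getting a false shift.

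So I would look at what differs between the particles. Patient HDL might carry less of a signalling component, with apoM-bound sphingosine-1-phosphate (S1P) a good candidate, or it might have oxidised apoA-I or extra serum amyloid A that impairs receptor interactions. I would run a dose response and time course, then measure those components and see which tracks suppression across donors. If S1P does, test whether blocking S1P1 prevents the healthy HDL effect and whether loading patient HDL with S1P restores it. SR-BI knockdown would test the other obvious route.

After that, nascent RNA labelling and a decay time course would separate reduced transcription from faster turnover. Knocking down or overexpressing HDRACA, with migration and tube formation as readouts, would tell you whether the change matters to the cells.

I would take the result at face value: at an equal dose, HDL from these patients is much less able to suppress HDRACA.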